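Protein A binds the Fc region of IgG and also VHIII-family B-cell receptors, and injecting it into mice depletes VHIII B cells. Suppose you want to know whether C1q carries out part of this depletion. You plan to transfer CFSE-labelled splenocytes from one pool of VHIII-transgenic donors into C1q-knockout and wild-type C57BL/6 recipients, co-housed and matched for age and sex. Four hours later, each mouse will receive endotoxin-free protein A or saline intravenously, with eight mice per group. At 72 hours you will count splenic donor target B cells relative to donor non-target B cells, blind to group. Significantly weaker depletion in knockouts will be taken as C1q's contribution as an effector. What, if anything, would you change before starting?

The target cells come from one donor pool, so their receptors and intrinsic sensitivity are the same in both hosts. Saline groups and the non-target donor reference should absorb differences in engraftment. Donor macrophages could bring a little C1q into the knockouts, but probably far too little to restore circulating levels. CFSE should also remain detectable through the few divisions likely in three days.

Protein A, however, meets the recipient's plasma before it meets those cells. It forms complexes with IgG and binds soluble VHIII antibodies, including IgM, which can compete with the B-cell receptors. The host's immunoglobulins thus help determine both the effective dose and the form in which it arrives.

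Can I assume those antibodies match? Lifelong C1q deficiency can alter B-cell selection and natural antibody levels. Overt autoimmunity is unlikely in young C57BL/6 mice, but a shift in IgM would not require disease, and co-housing would not remove it. Knockouts might then show weaker depletion because less protein A engages the targets, with C1q playing no part in their removal. Saline controls cannot reveal that, since it only operates once protein A is given.

Measuring total immunoglobulin would not settle it either, because the binding fraction matters. Restoring C1q just before challenge is more telling, as it supplies the missing protein while leaving the established antibody pool essentially unchanged. Delayed corpse clearance worries me less, since ordinary live-cell gating at 72 hours should exclude most cells that died early.

I would add knockout groups given purified, endotoxin-free C1q shortly before protein A or saline, with repeat dosing and vehicle injections for the other groups. My one check would be that serum C1q stays near wild-type levels through the first day, when I expect most targets to be committed to deletion. I would attribute to C1q only the depletion that replacement restores. The antibody imbalance is a risk and may prove small, but I am fairly sure the effector claim needs this rescue.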